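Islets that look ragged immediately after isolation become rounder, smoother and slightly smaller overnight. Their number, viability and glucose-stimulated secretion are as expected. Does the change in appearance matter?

No, this is normal recovery from isolation. Collagenase digestion and shaking leave islets with frayed edges, loosely attached cells and bits of exocrine tissue. Overnight they shed that material and the remaining cells pull together, so they look rounder, smoother and a little smaller. With number, viability and secretion as expected, you can go ahead with your experiments.

The one practical consequence is sizing. Islet equivalents are calculated from volume, so a 10% fall in diameter lowers the figure by about 27% even if no islets are lost. Count and size-match at the same point in every preparation, ideally after the overnight rest, when the clean outlines also make handpicking easier.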